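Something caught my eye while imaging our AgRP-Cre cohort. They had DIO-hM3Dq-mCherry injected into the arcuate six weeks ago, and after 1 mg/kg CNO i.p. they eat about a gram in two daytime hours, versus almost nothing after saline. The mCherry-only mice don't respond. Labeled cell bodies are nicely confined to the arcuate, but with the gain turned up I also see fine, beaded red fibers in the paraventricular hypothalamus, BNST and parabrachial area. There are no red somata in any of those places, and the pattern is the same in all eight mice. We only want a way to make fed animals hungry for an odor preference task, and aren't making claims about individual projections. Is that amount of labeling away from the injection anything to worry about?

No, that is what a good AgRP injection should look like. The paraventricular hypothalamus, BNST and parabrachial nucleus are all established targets of AgRP neurons. Because mCherry is fused to the receptor, it travels with it into axons, and the beads are varicosities along those fibers. They are much thinner than cell bodies, so it's normal to need extra gain to see them. Off-target transduction would show up as red somata outside the arcuate, and you have none.

Your feeding data agree with the anatomy. A gram in two daytime hours is a solid response, and the unresponsive mCherry mice argue against an effect of CNO itself. Systemic CNO activates the labeled population wherever it projects, which suits your purpose, so I'd go ahead at 1 mg/kg.

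A few things will help with the odor task:

- Inject about 30 minutes before testing and keep that interval fixed, aiming to finish within the two hours you have already validated.
- Remove food at injection, including crumbs in the bedding, so the mice don't arrive having eaten different amounts.
- Counterbalance saline and CNO sessions at least 48 hours apart, and run the mCherry mice on the same schedule. A few days of handling and saline injections beforehand will reduce stress.
- Swap odor positions and include a neutral nonfood odor. AgRP activation increases foraging and locomotion when food is absent, so track distance traveled and express preference as a fraction of total investigation time.
- Offer a weighed pellet in the home cage afterward to confirm that each mouse responded that day.

If you want to say that the preference resembles natural hunger, add an overnight fasted condition for comparison. Otherwise, just save a few of those high-gain images for the supplement, since they are good supporting evidence that you targeted the right neurons.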